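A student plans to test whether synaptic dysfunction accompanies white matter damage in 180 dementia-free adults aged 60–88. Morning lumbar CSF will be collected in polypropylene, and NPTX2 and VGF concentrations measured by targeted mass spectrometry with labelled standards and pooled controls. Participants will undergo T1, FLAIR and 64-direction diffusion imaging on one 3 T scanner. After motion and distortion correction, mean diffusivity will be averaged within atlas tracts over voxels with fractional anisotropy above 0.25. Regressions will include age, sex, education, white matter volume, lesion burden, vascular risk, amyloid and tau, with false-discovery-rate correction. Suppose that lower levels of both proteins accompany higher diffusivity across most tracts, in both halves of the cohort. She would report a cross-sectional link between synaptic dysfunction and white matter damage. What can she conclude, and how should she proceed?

Before treating these proteins as a synaptic readout, I need to consider what happens between their release from neurons and the lumbar needle. Their concentrations depend on secretion, but also on the fluid they enter, its turnover and its transport down the spine. People differ substantially in their overall levels of brain-derived CSF proteins, so NPTX2 and VGF can fall together without any synaptic change. Polypropylene, morning sampling and labelled standards make adsorption, daily rhythm and assay drift unlikely explanations, but they cannot correct physiological dilution.

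The diffusion measurement may respond to the same fluid. Free water diffuses roughly four times faster than water in white matter, so a voxel containing a little CSF can show markedly raised diffusivity while retaining anisotropy above 0.25. That threshold also discards some of the most damaged tissue. Motion and distortion correction do not address either effect.

This gives me a plausible common cause. Someone with enlarged ventricles and sulci could have both lower protein concentrations and more fluid contamination of the tracts. Altered fluid clearance might also raise water content within the tissue. White matter volume and lesion burden capture CSF spaces poorly, and amyloid and tau are unreliable substitutes because they also carry disease effects. Agreement between the two proteins, across tracts and between cohort halves makes chance unlikely, but a shared fluid effect would reproduce just as well.

I would conclude only that lower CSF NPTX2 and VGF concentrations accompany higher diffusivity. I am fairly sure the synaptic interpretation is at real risk of confounding, though it may prove correct. First, I would refit the models with ventricular volume and a reference for general CSF protein level, such as Aβ40 or non-synaptic brain-derived proteins. Second, I would recalculate diffusivity in tract cores eroded away from CSF boundaries. If the association survives both, she can cautiously report the link. If it largely disappears, these data cannot separate synaptic dysfunction from fluid effects.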